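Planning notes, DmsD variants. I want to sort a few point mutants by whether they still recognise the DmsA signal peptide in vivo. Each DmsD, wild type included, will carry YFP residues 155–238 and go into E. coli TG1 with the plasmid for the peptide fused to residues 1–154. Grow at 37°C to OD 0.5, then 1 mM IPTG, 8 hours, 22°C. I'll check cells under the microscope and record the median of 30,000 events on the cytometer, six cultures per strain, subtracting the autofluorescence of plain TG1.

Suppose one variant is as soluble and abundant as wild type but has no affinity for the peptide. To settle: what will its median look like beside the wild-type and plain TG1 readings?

My first concern is that the YFP halves can find each other without help. Both will be strongly induced in the same cytoplasm, and assembly is effectively irreversible, so eight hours of chance encounters will leave some fluorescence. Subtracting plain TG1 won't remove that.

Could it bring a non-binder up to wild type? Unassisted assembly would have to consume most of the limiting fragment within the induction. However, the isolated halves fold poorly and associate inefficiently, and unpaired fragments tend to be degraded or aggregate in E. coli. That is especially plausible for a half carrying an exposed hydrophobic signal peptide. Wild-type DmsD binds that peptide tightly, shields it and holds the halves together while they fold. The non-binder loses all those advantages, however soluble it is. Growth at 22°C helps background assembly too, but I expect it to narrow the gap without closing it.

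I also wonder whether TG1's own DmsD could rescue the signal. It has no YFP fragment, so it can only compete for the peptide, and there should be little of it beside the induced fusion.

I therefore expect the variant's median to lie well below wild type and somewhat above plain TG1, nearer the TG1 end on a linear scale. As a rough guess, it will retain a tenth to a third of the subtracted wild-type signal. That is enough to sort it as defective. I would measure the floor using wild-type DmsD with YFP(1–154) lacking the peptide, so that I don't mistake residual fluorescence for weak binding.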